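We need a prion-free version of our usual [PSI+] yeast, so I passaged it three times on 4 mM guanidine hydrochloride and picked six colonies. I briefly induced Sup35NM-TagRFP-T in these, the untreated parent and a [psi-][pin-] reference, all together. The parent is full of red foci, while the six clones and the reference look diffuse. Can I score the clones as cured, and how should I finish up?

Yes, score them as cured. Diffuse red signal is unreliable when it comes from Sup35NM-mCherry, whose cleavage products probably keep fluorescing and hide aggregates. You used TagRFP-T, which reveals existing aggregates, as your untreated parent shows under identical conditions. The ordinary interpretation holds, and you can keep your reporter.

Record the fraction of cells with foci for each clone beside both controls, listing any rings or rods separately. Finish with the usual independent confirmation, such as checking that SDS-resistant Sup35 is gone on a semi-denaturing agarose gel, and freeze your stocks.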